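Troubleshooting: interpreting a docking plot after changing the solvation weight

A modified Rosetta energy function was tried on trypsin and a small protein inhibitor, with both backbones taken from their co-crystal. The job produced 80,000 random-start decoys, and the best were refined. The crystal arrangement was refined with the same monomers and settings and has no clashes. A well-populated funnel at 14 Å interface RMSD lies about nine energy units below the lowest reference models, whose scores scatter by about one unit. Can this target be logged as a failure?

Plots like this come from many short searches, each exploring the neighbourhood of a random placement, set beside a reference that begins in the native funnel. That head start matters when the native appears to win, since a deeper rival might never have been reached. An apparent pass therefore calls for a replica-exchange search before refinement.

Here, however, a rival has already won by far more than the scatter. Further searching could reveal still lower rivals, but it cannot remove this one. The native basin was refined directly, and its bound backbones and lack of clashes give no reason to blame missing flexibility.

Log the failure from the existing run:

1. Report interface energy, the complex minus the separated partners, against interface RMSD for both sets.
2. Record the gap and keep representative models from the false funnel.
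3. Compare their energy terms with the reference's to see what is being over-rewarded.

Retain those models for testing the next revision. If that revision appears to pass, the stronger search becomes necessary.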